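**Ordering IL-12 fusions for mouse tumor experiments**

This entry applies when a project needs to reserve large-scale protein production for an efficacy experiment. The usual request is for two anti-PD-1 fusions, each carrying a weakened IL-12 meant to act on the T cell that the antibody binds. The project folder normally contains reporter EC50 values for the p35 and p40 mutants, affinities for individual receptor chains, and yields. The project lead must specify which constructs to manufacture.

A mutant can show low potency and poor affinity for one receptor chain while binding intact cells normally. Since it is already tethered, targeting may add almost nothing. Complete these steps before ordering.

1. Titrate tagged mutants and wild type, from roughly 10 pM to 1 µM, on cells expressing both chains. Omit anti-PD-1, which would dominate the flow signal. Subtract receptor-negative background and confirm on activated T cells.
2. Shortlist mutants with severely reduced cell binding and surviving high-dose signaling, looking first at p40. This is the decisive step, because attachment is what the antibody can replace.
3. Make small batches and calculate EC50(irrelevant fusion) / EC50(targeted fusion). Attenuation alone does not predict this gain.
4. Verify that removing or blocking PD-1 removes the gain. In mixed cultures, only PD-1-positive cells should gain phospho-STAT4, which indicates action on the bound cell.
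5. Compare antigen-to-receptor ratios on reporters and tumor T cells, because reporters may overexpress both.
6. Order the two best confirmed constructs. The shortlisting rule rests on few designs, so measured rescue should settle the purchase.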